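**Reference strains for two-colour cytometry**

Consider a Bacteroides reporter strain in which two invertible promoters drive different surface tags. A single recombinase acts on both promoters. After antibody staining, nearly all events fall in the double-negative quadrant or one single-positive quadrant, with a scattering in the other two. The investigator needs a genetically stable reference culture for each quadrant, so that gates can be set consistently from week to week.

A panel made hastily from recombinase knockouts would probably leave quadrants empty, suggesting wrongly that those states are inviable. Knockouts simply inherit the orientations present when the gene was lost, and these are usually the common ones.

The remedy is to separate deletion from the final locking step. Take one verified markerless knockout and express the recombinase from a replicating shuttle plasmid. Supplied this way, the enzyme can populate states that the wild type seldom occupies. Maintain selection until orientation PCR, run beside the knockout and wild type, shows ample ON and OFF forms of each switch. Then grow several lines without antibiotic and identify drug-sensitive colonies. Each is fixed in the state it held when the enzyme disappeared.

Assign clones by PCR, since one locus can affect another's expression and hence its staining. Verify loss of both plasmid and gene, and retype after passage, because a second recombinase acting on these sites would defeat locking.

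Loss of bias rests on narrow evidence, so equal yields should not be assumed. Allelic exchange is the fallback for missing states or an incurable plasmid.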